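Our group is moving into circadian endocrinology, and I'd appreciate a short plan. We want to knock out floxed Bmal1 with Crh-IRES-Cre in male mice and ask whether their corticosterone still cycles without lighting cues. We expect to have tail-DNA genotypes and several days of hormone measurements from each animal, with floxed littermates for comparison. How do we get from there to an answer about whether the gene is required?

A tail genotype records which alleles a mouse inherited, while its hormone profile reflects whatever protein remains. With one Crh-IRES-Cre copy, floxed males retain BMAL1 in paraventricular CRH neurons, so their profiles can't establish that it's unnecessary. With two, they lose it and their corticosterone rhythm weakens in darkness.

Findings vary among labs. Begin by co-staining CRH and BMAL1 in your zero-, one- and two-copy floxed males, matched for circadian time. Stay with one copy if it deletes well. If deletion needs two, use two, with unfloxed Cre homozygotes to detect knock-in effects. Replace the strategy if those controls are abnormal or nothing deletes.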